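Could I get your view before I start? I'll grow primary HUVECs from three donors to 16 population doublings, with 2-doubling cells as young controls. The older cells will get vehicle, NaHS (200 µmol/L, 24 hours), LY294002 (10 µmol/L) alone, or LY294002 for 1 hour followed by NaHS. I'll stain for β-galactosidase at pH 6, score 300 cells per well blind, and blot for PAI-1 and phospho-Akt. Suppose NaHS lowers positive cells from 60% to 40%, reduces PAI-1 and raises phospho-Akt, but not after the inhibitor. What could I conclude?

A percentage of stained cells can fall because cells lose the marker or because the population being scored changes, so I would first ask whether treated and vehicle wells still contain comparable cells. Scoring 300 in each would hide any difference in total number.

For killing alone to turn 60% into 40%, NaHS would have to remove over half the positive cells, a third of the whole culture, while sparing the rest. That is unlikely with a single 200 µmol/L dose, which endothelial cells generally tolerate and which dissipates quickly. For growth alone to do it, the negative cells would have to more than double in 24 hours, which is also unlikely in an ageing culture. If a quarter of them divided beyond the vehicle rate, you would only reach about 55%. Counting nuclei per field in the same wells would show either effect.

The inhibitor could also make the comparison unequal, since LY294002 slows growth and removes a survival signal. At 10 µmol/L for a day in complete medium, some slowing is likely, but extensive death is not. Your inhibitor-only arm accounts for this, provided you compare the combination against it and match the DMSO. Toxicity peculiar to the combination would not cancel, but there is little reason to expect enough to erase a 20-point difference without visible cell loss. What remains is specificity: LY294002 also inhibits mTOR, CK2 and other targets, so suppressed phospho-Akt confirms that it worked without proving that Akt is the mediator.

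You could reasonably conclude that NaHS reduces senescence markers in replicatively aged HUVECs through an LY294002-sensitive process, consistent with PI3K/Akt signalling. The design supports that as it stands, with the NaHS effect compared in the presence and absence of inhibitor. Claiming that senescence was reversed would additionally require evidence that previously arrested cells resume dividing and that the change outlasts treatment.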